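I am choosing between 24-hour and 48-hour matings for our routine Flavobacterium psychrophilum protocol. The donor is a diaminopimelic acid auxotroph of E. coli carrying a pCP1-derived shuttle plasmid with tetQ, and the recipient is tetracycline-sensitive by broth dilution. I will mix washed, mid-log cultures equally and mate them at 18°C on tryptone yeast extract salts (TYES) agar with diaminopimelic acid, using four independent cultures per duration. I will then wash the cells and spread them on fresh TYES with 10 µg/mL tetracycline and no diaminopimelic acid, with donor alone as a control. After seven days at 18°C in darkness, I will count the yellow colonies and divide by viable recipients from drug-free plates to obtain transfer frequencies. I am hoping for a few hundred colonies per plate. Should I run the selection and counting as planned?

Every yellow colony will enter your calculation as a recipient that acquired the plasmid, so the comparison rests on what else can grow on those plates. The donor is an unlikely source. Washing removes the diaminopimelic acid it needs, its colonies are not yellow, and you have a donor-only control. A pCP1 replicon with tetQ is also a sensible choice for this host, so I would expect real transconjugants to grow.

Yellow pigment, though, identifies the species and says nothing about the plasmid. Your evidence that untransformed recipients will fail to grow comes from broth dilution, which uses a small inoculum. On the selection plates you may be spreading a hundred million cells or more, then waiting a week. Will the tetracycline hold them back for that long? Darkness and 18°C slow its breakdown, but the calcium and magnesium in TYES bind the drug and reduce its activity. It also arrests cells without reliably killing them, so survivors can resume growth if inhibition weakens, and a population that large may include less susceptible mutants. The donor-only plate would stay blank through all of this.

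Such colonies would do more than inflate both frequencies equally. The 48-hour mating may put more recipients on each plate, and breakthrough can rise steeply with density. Dividing by viable recipients would not correct that, so you could adopt the longer mating because it produces more background. A few hundred colonies would look like success in either case. I cannot tell from these facts that breakthrough will occur, but the present design would not reveal it.

Keep the two durations and the replication, and add recipient-only mock matings for each duration, washed and plated at matching density on the same batch of selective agar. Also restreak about ten counted colonies per duration and test the purified isolates for tetQ by PCR. If the mock plates are essentially blank and the isolates carry the gene, you can use the counts to choose your protocol.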